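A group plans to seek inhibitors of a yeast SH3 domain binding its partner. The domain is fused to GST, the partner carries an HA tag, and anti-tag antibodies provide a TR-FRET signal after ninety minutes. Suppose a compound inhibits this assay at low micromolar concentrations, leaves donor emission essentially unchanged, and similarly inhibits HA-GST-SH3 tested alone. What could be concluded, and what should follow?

The second assay omits one partner but still presents a potential drug target. Wherever that is so, loss of signal may reflect either target binding or disruption of the reporter.

Steady donor emission argues against simple optical interference, but the compound could be blocking tag recognition or binding the SH3 domain. Calling it a false positive might therefore waste a real ligand. Binders can suppress dual-tagged GTPase controls, perhaps by altering association between GST fusions. Whether SH3 fusions behave likewise needs testing.

The result does not establish an artefact, and the compound should be kept pending a dose response against HA-GST. Both controls should use the concentration at which HA-GST-SH3 matches the primary signal, with identical antibodies and buffer. Low micromolar inhibition of HA-GST would justify rejection. If it stays flat, the group should measure direct binding to the SH3 domain without GST, by SPR or thermophoresis.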